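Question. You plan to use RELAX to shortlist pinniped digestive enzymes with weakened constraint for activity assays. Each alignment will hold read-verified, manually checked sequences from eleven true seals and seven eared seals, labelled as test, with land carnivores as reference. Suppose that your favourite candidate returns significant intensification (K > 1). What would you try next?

Model answer. Sequence or alignment error is the usual suspect, but the verification makes it unlikely. More important, several lineages share one estimate, and a response confined to some members of a pool can disappear among the others. In yeast two-hybrid binding tests, for unknown reasons, sometimes only a few colonies report a real interaction, so pooled colonies look marginal.

Here a relaxed family could be hidden likewise, costing us a good candidate. With RELAX, its sister family can even make the overall result significant in the opposite direction.

I would therefore test each family before rejecting relaxation. Each run would include that family's internal branches, leave the other family unlabelled and use the same explicit land reference. After correcting for multiple tests, I would compare K values and shortlist the enzyme for any family showing significant relaxation.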